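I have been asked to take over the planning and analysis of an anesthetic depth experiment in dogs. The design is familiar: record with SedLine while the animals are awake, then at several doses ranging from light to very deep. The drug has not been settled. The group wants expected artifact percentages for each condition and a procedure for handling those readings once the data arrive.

I first need to ask what could raise that number. Movement can, but SedLine also sometimes flags a heavily suppressed trace when the dog has not stirred. I will therefore forecast movement and suppression separately for each condition. That gives me moderate artifact awake, next to none while the anesthetic EEG remains continuous, and an open question at the deep end.

Would knowing the drug settle it? It would only help a little. With sevoflurane, the average at peak suppression can far exceed the awake value, and with isoflurane or propofol it can sit below it. The reason is unknown. The evidence is narrow, with depth entangled with time and low blood pressure, and may not extend to surgery. I need pilot recordings to show where our protocol produces heavy suppression and whether flags follow.

I must make sure that raw EEG, suppression ratio, muscle activity and artifact are exported together. Dogs may differ enormously at depth, so each gets its own summary per condition before I take a mean. I also want plots of artifact against suppression and muscle activity within each animal. I will not fit a conversion between them, since nearly total suppression can come with little artifact.

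Most of my time should go into reading flagged stretches. If one is almost flat, muscle activity is low and impedance is acceptable, I will call it likely suppression and have the dose and blood pressure checked. With high muscle activity I will think of movement, and with poor impedance I will think of the electrodes.

Someone will propose an automatic artifact cutoff. I will argue against it, because it could strip out the very periods we set out to measure. Our report should state how much each condition loses and give results both with and without exclusion.

I can test my interpretation in two ways. I will watch whether artifact drops once continuous EEG comes back, with nobody touching the leads. I will also compute 100 × suppressed time / total time from the waveform and set it beside the monitor's figure.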